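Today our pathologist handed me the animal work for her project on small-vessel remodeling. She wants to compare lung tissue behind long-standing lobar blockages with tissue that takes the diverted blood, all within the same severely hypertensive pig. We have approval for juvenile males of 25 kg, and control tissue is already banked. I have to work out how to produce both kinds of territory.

My first thought was beads, but they would land in the very small vessels she wants to examine. Injected thrombus would not last. What holds in the large arteries is long silk, with nothing added, and chopping it for easier loading could defeat the purpose.

So I need sterile size 0 suture in 15 cm pieces, about 15–30 per sitting, each sent down a long 6 Fr sheath with its own forceful flush from a 10 mL saline syringe. The left lung comes first, the right a week later, and the left again a week after that. Injecting past the right cranial branch gives her the open lobe.

Pressure decides the count. My successive cutoffs are pulmonary means above 40, 45 and 50 mmHg, overridden by sinking output, a systemic mean below 60 mmHg or full occlusion. I should still allow for fatal right heart failure.

After four more weeks, I'll look for a mean around 50 mmHg, central plugs and thickened arteriolar media in the spared lobe. Those checks matter because the method has little independent support. I must also warn her that silk causes inflammation and imperfectly mimics organized thrombus.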